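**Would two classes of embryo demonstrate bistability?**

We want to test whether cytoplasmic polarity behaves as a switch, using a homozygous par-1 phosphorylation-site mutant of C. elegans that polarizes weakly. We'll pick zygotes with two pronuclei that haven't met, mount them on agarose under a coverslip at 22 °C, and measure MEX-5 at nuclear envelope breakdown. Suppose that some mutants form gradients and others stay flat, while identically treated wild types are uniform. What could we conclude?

**Best answer**

Your argument treats variation between individuals as intrinsic, yet those individuals enter the apparatus at different points in the process being studied. If the apparatus perturbs that process, each receives a different exposure. Robust controls may reveal nothing, while a weakened system, perhaps short of a compensating mechanism, turns unequal exposures into unequal outcomes.

"Two pronuclei that haven't met" covers both embryos still establishing polarity and older ones well into migration. The coverslip compresses them all, and early compression can make a weak par-1 mutant variable. Your two classes could therefore reflect mounting age, and wouldn't establish a switch. Support for this effect comes from only one allele, and its direction is unknown, so don't assume that the flat embryos would be the young ones.

Allow the zygotes to polarize in the mother, and admit only those whose maternal pronucleus has started toward the paternal one by the time they are compressed. Later ones qualify until your measurement stage. Mount straight after dissection, and make the decision in transmitted light for both genotypes, discarding young and uncertain cases. Plot each MEX-5 ratio against stage at mounting. If the earliest mutants stand apart or scatter more, move everyone's cutoff later, and see whether both classes persist in new embryos.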